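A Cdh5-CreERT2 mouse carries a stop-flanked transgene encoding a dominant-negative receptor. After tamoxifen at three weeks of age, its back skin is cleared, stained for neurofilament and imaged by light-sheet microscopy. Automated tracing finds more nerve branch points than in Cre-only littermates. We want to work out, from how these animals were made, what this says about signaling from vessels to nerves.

The transgene switches on wherever the Cdh5 promoter supplies enough Cre. Recombination is permanent, so weak expression can suffice. Perineurial cells, which ensheath nerve bundles, weakly express Cdh5 (VE-cadherin), and losing receptor signaling there can alter branching. Endothelial and perineurial causes therefore both predict these tracings, and Cre-only controls exclude neither. It follows that you can implicate only Cdh5-expressing cells. To make the predictions differ, activate the transgene with Krt19-CreERT, which sparsely targets perineurium but spares skin vessels, and compare reporter-labeled nerves with labeled controls. Crediting vessels requires a driver verified to spare perineurium.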